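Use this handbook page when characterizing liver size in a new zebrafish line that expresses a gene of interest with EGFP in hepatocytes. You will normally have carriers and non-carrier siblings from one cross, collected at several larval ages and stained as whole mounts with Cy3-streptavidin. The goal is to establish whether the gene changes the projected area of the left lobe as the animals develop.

1. Skip peroxide bleaching, and use anti-GFP if processing quenches EGFP. You need a second label because streptavidin staining depends on hepatocyte biotin.
2. Image both channels at each age. Carriers alone can lose staining, as happens between days 5 and 7 with UHRF1 overexpression, making existing livers look tiny or absent. Normally stained siblings processed alongside argue against a reagent fault.
3. Keep Cy3 for everyone if all livers stain fully, since nothing then needs correcting.
4. Otherwise, trace carriers independently in both channels at an age showing both signals, excluding gut and yolk. Compute d = ln(EGFP area / Cy3 area). Require no size trend and a confidence interval for exp(mean d) near one relative to your effect, because a label difference would mimic a genotype difference.
5. Given agreement, always measure carriers by EGFP and siblings by Cy3, which keeps unstained animals in the analysis. Without agreement, use sections or an independent reporter in both groups.
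6. Inspect some older livers anatomically, because EGFP can be silenced and support comes from one model at one age.
7. Report the labels used and any staining loss, so readers can distinguish that phenotype from size.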